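How much does a mutation really remove? To test a polymerase's flexible loop, people delete it using published boundaries. The deletion can include a hinge residue that touches DNA. Activity collapses and the loop gets the credit, although putting back that one residue can restore it.

The yeast complex that recognises replication origins has a standard mutant for blocking ATP hydrolysis. Under stringent conditions, this mutant also loses ATP-stimulated DNA binding, so its defects exaggerate the need for hydrolysis. In both cases, two functions depend on the altered part, and only one is counted.

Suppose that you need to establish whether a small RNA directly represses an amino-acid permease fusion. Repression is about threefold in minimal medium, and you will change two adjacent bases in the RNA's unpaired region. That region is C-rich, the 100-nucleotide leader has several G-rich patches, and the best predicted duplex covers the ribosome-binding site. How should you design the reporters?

The two bases correspond to the deleted loop, and pairing at another G-rich patch would be the overlooked hinge contact. The proteins' extra defects exaggerate a function's importance. Here, assigning the whole loss to one duplex leads you to expect rescue there, and to reject pairing if it fails. A smaller mutation may not help, because the very same bases can pair at both sites. The repair must cover both.

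1. Search the leader and early coding region for complements to the 10–15 bases around the mutation. Allow wobble pairs, mask the best hit and repeat.
2. Draw each duplex and choose compensating bases that spare the Shine-Dalgarno core, start codon and folding.
3. For two sites, build both single-site reporters and a combined one with four changes.
4. Assay these and the original with empty vector and each RNA, calculating repression separately for every reporter.
5. If only the combined reporter switches specificity, conclude that both sites contribute. If each single-site reporter responds to both RNAs, the sites are probably redundant.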